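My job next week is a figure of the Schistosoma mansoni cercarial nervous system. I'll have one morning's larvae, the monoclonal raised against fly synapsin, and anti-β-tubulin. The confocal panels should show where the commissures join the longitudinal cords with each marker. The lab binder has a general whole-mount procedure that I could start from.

The part to cross out is the Proteinase K treatment. It impairs synapsin labeling, and just five minutes at 2 µg/mL often removes the tubulin signal from nerves. Protonephridia still light up, so I could easily approve a slide that lacks my whole subject.

I'll set up two tubes. The tubulin tube gets the ordinary 20–25 minute fixation and bypasses the enzyme, its SDS and the post-fix. Digested epitopes are the likely explanation for the loss, but those other two components haven't been cleared.

The synapsin tube gets a recipe that works whichever is responsible. I'll fix for 2 hours in artificial pond water at a final 4% formaldehyde, permeabilize in 1% SDS in PBS for 20 minutes, and go straight to rinsing, blocking and primary. Detection takes 2 hours in 1:100 peroxidase secondary at room temperature, a 2-hour wash and development in 1:50 fluorescein tyramide.

I'll judge the slides by their neuropil, cords and commissures, and neither tube will be digested.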